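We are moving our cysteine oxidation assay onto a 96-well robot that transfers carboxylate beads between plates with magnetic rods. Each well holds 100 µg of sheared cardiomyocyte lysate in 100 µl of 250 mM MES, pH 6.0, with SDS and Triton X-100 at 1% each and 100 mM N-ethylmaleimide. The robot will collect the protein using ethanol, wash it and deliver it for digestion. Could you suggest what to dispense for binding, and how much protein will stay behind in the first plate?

Protein left in that plate is whatever escapes ethanol-driven capture, known as SP3, or rides on beads the rods miss. Expect about a tenth or less. Although negative beads and SDS-coated proteins seem badly matched, denatured protein collects efficiently at pH 6.0, so program no neutralization step.

Dispense 20 µl of beads at 50 µg/µl, mix for five minutes, add 200 µl of absolute ethanol, and mix for five more before collecting. Because bead pickup varies between instruments, run leftover liquid from a few wells on a gel beside input dilutions.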